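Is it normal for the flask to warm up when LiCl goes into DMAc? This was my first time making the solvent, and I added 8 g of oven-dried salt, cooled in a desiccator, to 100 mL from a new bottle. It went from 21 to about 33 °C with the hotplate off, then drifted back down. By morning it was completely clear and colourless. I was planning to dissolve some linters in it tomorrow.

Yes, that's normal. LiCl releases heat as DMAc solvates the lithium ions, and a 12 °C rise is reasonable at that scale. Clear and colourless is just how it should look. Keep it tightly stoppered, since it readily absorbs water.

The linters will need activating to dissolve well, so start today. Soak 1 g in water for a few hours or overnight, then exchange twice with methanol or acetone and two or three times with dry DMAc, allowing 30 to 60 minutes each and filtering between changes. If time allows, leave them in the last DMAc overnight.

Tomorrow, press out the liquid, tease the fibres apart and add them gradually to your 100 mL with stirring at room temperature. About 1% is a good first concentration, as linters give viscous solutions. Expect anything from overnight to several days. A drop viewed between crossed polarisers will show undissolved fibres as bright streaks.

If it stalls, warm to about 50 °C for a few hours and let it cool while stirring. Fibres that persist usually mean incomplete activation or water carried over. Work in a hood with suitable gloves, because DMAc is a reproductive toxicant that passes through skin.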